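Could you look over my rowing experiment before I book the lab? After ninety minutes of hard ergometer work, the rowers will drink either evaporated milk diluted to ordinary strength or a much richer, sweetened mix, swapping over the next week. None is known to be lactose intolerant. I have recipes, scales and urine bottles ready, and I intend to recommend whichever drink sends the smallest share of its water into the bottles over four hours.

Add stool collection to both visits. Rich milk drinks can be malabsorbed after exertion, even without known intolerance, so less urine may simply accompany more water leaving through the bowel. One extra 700 g loose stool per five rowers would erase roughly 120 ml of average urine savings.

Weigh each stool and multiply by 0.75, then by 0.90. Subtract each estimate, along with urine, sweat and respiratory losses, from water consumed. Compare drinks within each rower, and ask about diarrhoea afterwards. If the two estimates favour different drinks, report the comparison as unresolved.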